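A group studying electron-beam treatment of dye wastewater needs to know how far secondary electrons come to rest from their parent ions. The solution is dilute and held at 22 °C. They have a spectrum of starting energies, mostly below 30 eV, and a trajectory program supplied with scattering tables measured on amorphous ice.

A thermalization distance is the net displacement of a random walk. Each collision erases, on average, a fraction 1 − ⟨cos θ⟩ of the forward direction, so direction persists over 1/(nσ_mt), where σ_mt = σ_el(1 − ⟨cos θ⟩). After a long path s, set by energy losses,

r_rms ≈ √[2s/(nσ_mt)].

A twentyfold shortage in σ_mt therefore stretches distances roughly fourfold. Ice values, even properly treated as isotropic, are too small for the liquid, particularly below 20 eV. The shortage varies with energy, so rescaling cannot remove it everywhere.

Both factors in σ_mt should thus come from liquid data:

1. Convert microjet-derived mean free paths using σ_el = 1/(nλ_el), where n = 33.4 nm⁻³.
2. Sample θ by inverting the cumulative distribution of the matching (dσ/dΩ)sin θ, and choose the azimuth uniformly.
3. Verify that the sampled angles recover the liquid σ_mt.

Support for this choice differs among laboratories, and a wrong model can fit one regime. Test against photoinjection below 2.5 eV and against the 7–8 nm root-mean-square radiolysis separation at 8–14 eV.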